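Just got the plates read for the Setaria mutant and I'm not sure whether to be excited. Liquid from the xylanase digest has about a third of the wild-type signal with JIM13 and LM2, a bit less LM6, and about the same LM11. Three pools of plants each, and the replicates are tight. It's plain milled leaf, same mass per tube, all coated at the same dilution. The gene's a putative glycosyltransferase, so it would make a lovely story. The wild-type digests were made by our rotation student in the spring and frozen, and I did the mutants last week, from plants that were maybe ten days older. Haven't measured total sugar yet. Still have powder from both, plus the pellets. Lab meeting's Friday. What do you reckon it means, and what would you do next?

I'd hold the excitement for now, because genotype is tangled up with plant age and digest batch. JIM13 and LM2 recognise arabinogalactan protein (AGP) glycans, and LM6 can bind them too, so you probably have less soluble AGP in those tubes.

My first suspect is preparation, so check how each batch was stopped. Even five minutes at 95 °C can remove much of the soluble arabinogalactan signal from untreated grass, probably by precipitating protein-linked glycans. If you heated and the student didn't, that alone could give this pattern. Enzyme lot, handling or storage could also differ. Next comes age, since AGP epitopes change with development. A real glycosylation defect remains possible. Tight replicates can't separate these, and similar LM11 is a poor loading control, because much AGP dissolves without xylanase.

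Before Friday, digest all six powders side by side, with buffer-only extractions and an enzyme-only blank. Stop them on ice, spin cold and freeze the liquids, taking a portion before spinning to heat for comparison. Measure total sugar, then run old and new liquids as dilution series, on the same plate for each antibody. If the gap vanishes in the new unheated liquids, it was preparation or storage. If it persists, it lies in the plant material, and seeing it in buffer alone points to the freely soluble AGP pool. In that case, extract the new pellets with alkali. Extra signal in the mutant residue suggests altered extractability, while low signal in both fractions suggests less epitope overall.

Even a repeatable gap could be age or season, so sow both genotypes together now, ideally with wild-type siblings and a second allele, and harvest the same leaf at the same stage. On Friday, call it a candidate AGP phenotype awaiting matched plants.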